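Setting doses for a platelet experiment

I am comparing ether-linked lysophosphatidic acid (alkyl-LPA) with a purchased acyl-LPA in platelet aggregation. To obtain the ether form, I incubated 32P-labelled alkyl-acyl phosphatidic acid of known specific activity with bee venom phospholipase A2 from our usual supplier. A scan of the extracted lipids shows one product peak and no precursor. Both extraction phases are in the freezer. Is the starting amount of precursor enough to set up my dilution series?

No, because some of your alkyl-LPA may have reacted further. Commercial bee venom enzyme can remove its phosphate, leaving an unlabelled alkylglycerol, the ether counterpart of monoglyceride. You would still see one radioactive peak, but your doses would be too low and the compound would seem less potent than it is. A contaminating phosphatase is the inferred cause, and its extent has to be measured for your lot.

Thaw the aqueous phase and extract any residual LPA into butanol. Count the inorganic phosphate left behind, and do the same for an incubation without enzyme. The difference, divided by the input counts, is the fraction that lost its phosphate. Correct all counts to the same date.

Next, run some organic phase beside an alkylglycerol standard in hexane/diethyl ether/acetic acid (60:40:1) and spray with primuline. If that lipid is present, use less enzyme or less time in future.

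For the potency comparison, purify the alkyl-LPA by preparative TLC and recheck it by staining. Set the doses from its recovered counts divided by the precursor's decay-corrected specific activity.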